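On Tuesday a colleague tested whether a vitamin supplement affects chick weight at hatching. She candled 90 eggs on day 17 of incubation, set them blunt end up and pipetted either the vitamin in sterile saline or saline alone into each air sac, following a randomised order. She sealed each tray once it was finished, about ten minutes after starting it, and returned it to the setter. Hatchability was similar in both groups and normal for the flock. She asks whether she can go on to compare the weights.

**Review:** Yes, she can. Injecting by the tray is a concern when embryos about four days old receive DMSO through the air sac. At that age the embryo floats on top of the yolk, where it probably meets concentrated solvent while the egg stands, and laboratory experience favours laying each egg flat immediately. These eggs were at day 17 and received saline. The embryo already filled most of the shell, and there was no organic solvent for it to meet. Blunt end up is also the ordinary position in a setter, so her handling needs no change.

She should compare mean hatch weight between the groups with a linear model that includes initial egg mass and tray, since larger eggs give larger chicks. She should report the difference with its confidence interval, alongside the numbers injected and hatched in each group. It is worth confirming that both groups were weighed at a similar interval after hatching, because chicks lose water while they wait. If the weights do not differ, her conclusion should be limited to this dose and route, as uptake was not measured.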